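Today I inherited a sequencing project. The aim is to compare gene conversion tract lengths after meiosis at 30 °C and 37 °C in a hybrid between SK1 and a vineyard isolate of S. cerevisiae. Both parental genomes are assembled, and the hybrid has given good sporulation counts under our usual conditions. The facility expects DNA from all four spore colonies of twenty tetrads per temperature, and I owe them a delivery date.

I cannot promise a date until I know the hot condition yields tetrads. My first choice is solid sporulation medium, because near the upper temperature limit liquid acetate can give almost nothing from a strain that sporulates well on agar. An empty flask would be a poor reason to retreat to 34 °C or a short heat treatment.

SK1 hybrids often manage 37 °C on plates, but some fail, and direct evidence against liquid covers very few strains. I will pilot both methods from three colonies and choose by tetrad yield.

For the plates, each 5 mL YPD overnight, grown at 30 °C, is spun down and taken up in 450 µL sterile water. I spread 150 µL on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose, then wait ten days. Both temperatures must use the same method in the final experiment.

Sequencing needs four living spores, so I will first dissect about 24 tetrads per condition. Twenty divided by the fully viable fraction tells me the total to dissect.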